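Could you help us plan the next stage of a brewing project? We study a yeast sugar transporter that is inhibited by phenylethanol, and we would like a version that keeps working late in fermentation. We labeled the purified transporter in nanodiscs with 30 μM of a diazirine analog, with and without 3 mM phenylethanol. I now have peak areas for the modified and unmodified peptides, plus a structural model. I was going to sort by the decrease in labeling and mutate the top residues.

That shortlist could omit a real inhibitory site and target residues outside the pocket. Weakly binding phenylethanol may leave a true site labeled even at your 100-fold excess. Count a decrease in a site's favor, and call unchanged sites unresolved.

Keep all confident adducts and flag coverage gaps as untested. Measure modified area over total area for each peptide at 3, 10, 30 and 100 μM analog, assuming that spans its activity. Early plateaus matter more than large signals. Redo competition in replicate near the bottom of that range, going lower for resistant sites if you can.

Take protected sites that label early first. Take reproducible, unprotected early sites next, provided simulation, structure or transport data support them. Leave nonsaturating sites, and domains unnecessary for inhibition, until last.

Dock both molecules in the inhibited conformation, allowing an offset of one or two helical turns. Mutate the lining and assay uptake with and without phenylethanol. If inhibition lingers, revisit the unprotected candidates.

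This precaution rests on limited evidence, so test the ranking against any site already known.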